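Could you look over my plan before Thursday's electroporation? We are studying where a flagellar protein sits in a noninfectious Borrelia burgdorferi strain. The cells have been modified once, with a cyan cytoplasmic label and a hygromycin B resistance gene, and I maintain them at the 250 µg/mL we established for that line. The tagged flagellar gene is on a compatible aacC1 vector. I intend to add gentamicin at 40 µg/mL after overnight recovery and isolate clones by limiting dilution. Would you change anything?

Go ahead as planned. I would change the dose if your recipient contained PflgB-aphI, because that kanamycin cassette can shift the inhibitory level of gentamicin from about 20 to 80 µg/mL. You would then need to test the recipient first and select at no less than 80. Your line has only a hygromycin marker, which offers no meaningful protection against gentamicin, so 40 µg/mL should suppress untransformed cells. Keep the hygromycin, take a mock electroporation through the same selection at equal density, and identify the tagged gene in your clones by PCR.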